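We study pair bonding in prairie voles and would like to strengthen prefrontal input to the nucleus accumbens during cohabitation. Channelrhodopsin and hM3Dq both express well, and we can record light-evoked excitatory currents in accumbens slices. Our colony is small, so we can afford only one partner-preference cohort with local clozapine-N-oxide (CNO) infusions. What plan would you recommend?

Spend a few voles learning which way CNO moves those currents. On terminals, hM3Dq can depress transmission, by something like a third at rat ventromedial prefrontal inputs to basolateral amygdala. Evidence is limited and mixed between groups, so voles need their own check.

In slices without prefrontal cell bodies, record five stable minutes of submaximal responses, apply 10 μM CNO, and average the final five minutes. Evaluate 100 × (CNO − baseline)/baseline two-sided, and repeat with channelrhodopsin-only animals. Commit your cohort only if transmission rises specifically with hM3Dq.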